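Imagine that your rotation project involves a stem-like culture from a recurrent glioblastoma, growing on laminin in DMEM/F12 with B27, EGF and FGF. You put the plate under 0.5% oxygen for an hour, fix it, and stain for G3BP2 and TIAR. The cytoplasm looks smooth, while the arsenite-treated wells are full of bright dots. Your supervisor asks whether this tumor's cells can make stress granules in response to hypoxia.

Move the cells into pyruvate-free medium an hour before hypoxia, and run it again before you answer. Your DMEM/F12 contains about 0.5 mM sodium pyruvate, an ingredient that can block the very response you came to measure. Without it, an hour or two can be enough to put granules in most glioblastoma cells.

So rinse, and feed them high-glucose DMEM with glutamine, leaving out both pyruvate and serum. When the hour is up, take off half the liquid, flush the chamber for ten minutes, and allow one hour of hypoxia altogether. Have your fixative waiting, since granules vanish within 15 to 30 minutes in air.

What about that lovely arsenite control? It tells you that your staining works. It cannot tell you whether the medium allows a hypoxic response. Would degassing help, or antioxidant-free B27? Both leave the pyruvate exactly where it was.

Now, this has been examined in very few cultures, so test yours. Compare growth medium, the pyruvate-free medium, and that medium plus 1 mM pyruvate, each at low and normal oxygen.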